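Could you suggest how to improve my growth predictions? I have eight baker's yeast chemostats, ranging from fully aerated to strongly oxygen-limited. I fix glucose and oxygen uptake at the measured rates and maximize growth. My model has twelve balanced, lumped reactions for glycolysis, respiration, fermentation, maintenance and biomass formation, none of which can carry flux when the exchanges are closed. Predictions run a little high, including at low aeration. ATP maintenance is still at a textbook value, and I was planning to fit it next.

Go ahead and fit it. I would postpone that in a network such as Yeast 7, where a loop through the unsupported mitochondrial aspartate transporter r_1117 inflates growth when glucose uptake is high relative to oxygen uptake. There you would close the reaction and trace any remaining loops first. Your twelve reactions include no such transporter, and because nothing can run with the exchanges closed, there is no internal cycle making free energy.

Keep both uptakes fixed for each chemostat. Step the maintenance flux through a plausible range, maximize growth at each value, and choose the single value that minimizes the sum of squared differences from measured growth. All eight conditions must remain feasible at that value.

Next, plot predicted against measured growth and check that the slope is near one and the intercept near zero. Correlation alone would hide an error of scale. If the residuals still follow aeration, review the ATP yield you assigned to respiration. If they follow growth rate, review the ATP cost of making biomass.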